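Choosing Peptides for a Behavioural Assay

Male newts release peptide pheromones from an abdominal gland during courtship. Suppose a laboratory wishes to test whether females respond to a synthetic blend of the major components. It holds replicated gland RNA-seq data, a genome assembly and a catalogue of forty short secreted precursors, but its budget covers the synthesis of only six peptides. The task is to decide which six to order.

The blend can be no better than the abundance ranking behind it. Whole-transcript TPM is a risky basis, because some precursor genes have deep coverage over a long 3′ untranslated region (UTR) and little over the coding sequence (CDS). A trace component could displace a major one, making a negative assay misleading.

Before ordering, make spliced alignments to the genome and verify each CDS. Divide the bases aligned within it by its length, counting overlapping mates once and sharing multimapping reads fractionally. Scale these depths to total one million across all coding genes in each sample, then average the replicates.

Next, examine coverage plots for the highest scorers and for genes placed very differently by conventional TPM. Select the six best whose mature peptide regions are well covered, passing over any that owe their prominence to UTR reads.

How often this imbalance occurs is unknown, and the remedy lacks formal validation. RNA also cannot reveal processing or peptide stability. Where possible, confirm the selection and set the blend's proportions by quantitative mass spectrometry of the secretion.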